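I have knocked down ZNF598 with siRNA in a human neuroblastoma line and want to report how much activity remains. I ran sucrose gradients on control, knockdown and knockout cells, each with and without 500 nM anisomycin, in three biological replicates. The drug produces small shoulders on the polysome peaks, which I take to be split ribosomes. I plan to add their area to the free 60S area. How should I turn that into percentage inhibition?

Report those shoulders, called halfmers, separately. Anisomycin produces them even without ZNF598, so counting them understates inhibition. ZNF598 loss instead suppresses the shift from polysomes into both 60S and 80S.

Express each of these three pools as a fraction of total ribosomal absorbance, excluding shoulders consistently from the peaks. For each, calculate Δ as anisomycin-treated minus unstressed, then inhibition as 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout). Average the pools whose control and knockout responses differ well beyond replicate noise. This composite still needs validation, so check that the estimates agree.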